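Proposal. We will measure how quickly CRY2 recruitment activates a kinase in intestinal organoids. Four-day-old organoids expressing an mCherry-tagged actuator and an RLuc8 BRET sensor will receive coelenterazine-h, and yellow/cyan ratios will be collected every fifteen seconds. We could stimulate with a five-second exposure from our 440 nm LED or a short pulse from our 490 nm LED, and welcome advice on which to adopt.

Review. Either way, the reporter receives the treatment along with the pathway. Whenever a treatment changes how an indicator shows up, it can seem to change what is indicated. Fly researchers meet this with papaverine, which makes a blue food dye less visible by some unknown means, so that meals go uncounted.

Your indicator has its own vulnerability. In HeLa cells, seconds of 440 nm light weaken RLuc8/coelenterazine-h emission for up to about two minutes, producing a reversible ratio increase that resembles activation. I suspect that organoids would show it too, making your kinase look misleadingly quick.

Please adopt 490 nm, which can activate CRY2 without that effect, and filter the LED to remove any output near 440 nm. Start with 100 ms at about 55 µW/cm². Thick samples may need a different dose, so determine the minimum from mCherry recruitment. Include illuminated, substrate-treated organoids lacking CRY2, and make a steady ratio in them a condition for proceeding.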